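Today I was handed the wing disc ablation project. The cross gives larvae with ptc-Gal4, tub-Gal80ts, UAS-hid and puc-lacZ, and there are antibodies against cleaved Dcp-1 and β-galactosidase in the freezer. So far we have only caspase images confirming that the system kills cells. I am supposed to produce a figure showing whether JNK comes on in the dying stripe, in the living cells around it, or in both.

My first instinct is to induce overnight for a convincing wound, but the figure depends on dying cells still being able to show the reporter. Late in apoptosis they lose it, probably as a consequence of dying. With 16 h of heat plus recovery, I could get bright survivors beside dark corpses and draw the wrong map. Fixing straight after a brief pulse would also fail, because β-galactosidase trails caspase activation by hours. I need the interval between those stages, and I will accept less killing to get it.

First, I will cross in UAS-GFP. It persists through recovery and will tell me where the driver was active.

I will rear the larvae at 18 °C, move them to 30 °C at 07:00, return them to 18 °C at 13:00, and dissect at 19:00. This is the batch in which I expect label in both dying and living cells.

I need two comparisons, stained the same way. Discs fixed at 13:00 will show the state before recovery. Larvae without hid, taken through both shifts, will give me baseline puc-lacZ and any effect of temperature.

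Then I will let the staining guide the timing. Active Dcp-1 with baseline reporter means I should extend recovery first. Widespread death with label only in survivors means I should cut the pulse before saying that dying cells lack JNK activity. The 6 h figures have only qualitative support, and I cannot assume that cooling matters apart from the time it adds. If we change driver, tissue or reporter, I will sample 0, 6, 12 and 24 h of recovery.

Finally, I will score GFP and Dcp-1 separately. Some cells survive hid expression, so a living cell is not necessarily a bystander. A labeled survivor within the GFP stripe could be responding to its own Hid, and I cannot present it as proof of a signal from dying neighbors.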